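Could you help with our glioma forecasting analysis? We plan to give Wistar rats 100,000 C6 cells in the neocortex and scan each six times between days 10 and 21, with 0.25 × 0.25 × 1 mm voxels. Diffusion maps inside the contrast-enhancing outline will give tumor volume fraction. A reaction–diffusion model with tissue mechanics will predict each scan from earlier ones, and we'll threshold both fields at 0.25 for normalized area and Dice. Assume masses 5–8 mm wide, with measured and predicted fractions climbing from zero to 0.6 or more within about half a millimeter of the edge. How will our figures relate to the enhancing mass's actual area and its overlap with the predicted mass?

The main thing to size up is whether the 0.25 cutoff, more than the tumor itself, determines your boundary. With fractions rising from zero to at least 0.6 over half a millimeter, a roughly linear edge crosses 0.25 within about 0.2 mm, less than one in-plane voxel. Moving the cutoff by 0.1 shifts that contour by roughly 0.08 mm, changing area by about 4–7% for radii of 2.5–4 mm. Both contours move together, so Dice should change little. Strong threshold dependence would need a shallow margin or an interior hovering near 0.25, which your profiles don't suggest.

Partial volume in the 1 mm slices could also blur the boundary, but this matters mainly near the poles and should be modest through the middle of masses this large.

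Your thresholded area should therefore track the enhancing area closely. It may run slightly small, by up to roughly 10–15% if the whole ramp lies inside the outline. Dice will likewise be a fair measure of overlap between the enhancing and predicted masses, probably within a few hundredths, so substantial disagreement will indicate real forecast error.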